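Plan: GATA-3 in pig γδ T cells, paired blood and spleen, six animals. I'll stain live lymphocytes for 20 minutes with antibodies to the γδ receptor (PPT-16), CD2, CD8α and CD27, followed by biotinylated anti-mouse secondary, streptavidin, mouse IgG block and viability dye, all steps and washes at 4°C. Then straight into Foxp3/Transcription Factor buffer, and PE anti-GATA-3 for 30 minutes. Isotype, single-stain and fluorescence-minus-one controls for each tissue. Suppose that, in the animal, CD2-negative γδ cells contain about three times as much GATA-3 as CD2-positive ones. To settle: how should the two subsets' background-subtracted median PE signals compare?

Your two subsets share a tube, so fixation, permeabilization, antibody concentration and detector settings are common to both. Incomplete staining should therefore scale them similarly. What might not cancel is anything tied to their different surface coats or backgrounds.

CD2-positive cells carry the CD2 antibody and often more anti-CD8α, so they could carry more anti-mouse secondary, whose free arms might capture the PE antibody. That would inflate the dimmer subset: an extra signal equal to half its true value would turn threefold into twofold. However, your mouse IgG block occupies those arms before fixation, and appreciable capture should show in a species- and isotype-matched PE control. I am assuming the secondary is subclass-specific or otherwise arranged to keep the surface markers distinguishable.

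The subsets may also differ in autofluorescence and spillover into PE. Your single stains and fluorescence-minus-one controls address this, provided you subtract each subset's own background within each tissue. A pooled background would not cancel properly.

Finally, PPT-16 plus a secondary can cross-link the receptor complex, and the subsets might respond differently. To alter the ratio, that would have to drive substantial synthesis or loss of GATA-3 before fixation. With everything at 4°C and no warm interval, that is very unlikely.

I would expect the CD2-negative cells to show roughly three times the background-subtracted median PE signal of the CD2-positive cells, in both blood and spleen. The exact ratio will be less precise if the CD2-positive signal sits close to background, but the plan should recover the difference.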